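Pulsed-field gels are used to count and size large bacterial plasmids. Linear plasmids enter the gel directly, while big circles stay in the well until a nuclease opens them. An opened circle may then land on a linear plasmid of similar length, and two are scored as one. A position in any separation can have several occupants.

Worked case.

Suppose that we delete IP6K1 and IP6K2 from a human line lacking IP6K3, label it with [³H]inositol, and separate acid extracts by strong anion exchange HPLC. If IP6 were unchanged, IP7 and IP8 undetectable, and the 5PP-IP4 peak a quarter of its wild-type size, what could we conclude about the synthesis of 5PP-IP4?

The peak, like the band, is named only for where it appears. Remove the circle and a band would remain; remove 5PP-IP4 and any companion would remain too. Taking those counts at face value would suggest surviving kinase or a second synthetic route. Neither follows. The loss of IP7 and IP8 supports a complete knockout, and the remnant is probably another compound, to be reported as unidentified.

Before trusting the fraction, use standards to exclude the earlier peak of I(2,3,4,5,6)P5 or its enantiomer, which rises in the knockout and would mask the fall. Integrate each separately, normalize to lipid counts, and repeat at least three times. If the ratio stays at 0.25, about 75% of the untreated wild-type peak depends on IP6Ks, or more if the companion also rises in the knockout.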